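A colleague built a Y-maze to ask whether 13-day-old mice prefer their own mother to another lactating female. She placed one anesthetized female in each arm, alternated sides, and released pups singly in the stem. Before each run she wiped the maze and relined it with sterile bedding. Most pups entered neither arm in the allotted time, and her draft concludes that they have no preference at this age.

The conclusion does not follow, because pups that never chose may have been freezing. A floor with no home odor can immobilize mice this young, and a mother down one arm is not enough to prevent it.

She should repeat the test with 30 cc of the pup's soiled home bedding mixed into every 100 cc of clean bedding, renewed each run. It must cover the stem and both arms equally so that it favors neither female. Since these proportions come from ordinary cages, she should first check that pups now leave the stem.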